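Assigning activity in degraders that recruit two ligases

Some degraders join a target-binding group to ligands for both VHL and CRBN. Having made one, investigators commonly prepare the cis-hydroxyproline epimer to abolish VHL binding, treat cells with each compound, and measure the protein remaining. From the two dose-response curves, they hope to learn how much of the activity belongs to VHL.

The epimer still has a working CRBN arm. Should it reach higher intracellular levels, it can equal or surpass the parent even where VHL matters greatly. VHL's contribution is therefore measured by comparing the unaltered parent's potency and degradation rate in matched wild-type and VHL-knockout cells.

Exposure is assessed separately, through CRBN tracer displacement near the degradation time point. Given equal lysate affinity, a lower live-to-lysed IC50 ratio suggests that the epimer is more available. Evidence for such differences remains narrow, and each pair needs its own check.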